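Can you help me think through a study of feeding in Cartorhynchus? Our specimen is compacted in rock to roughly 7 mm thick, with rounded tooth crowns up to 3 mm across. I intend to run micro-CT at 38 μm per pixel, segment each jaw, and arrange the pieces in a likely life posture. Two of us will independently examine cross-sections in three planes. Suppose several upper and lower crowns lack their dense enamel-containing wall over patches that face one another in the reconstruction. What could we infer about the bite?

Micro-CT maps X-ray attenuation, so a well-mineralised crown wall appears as a bright rim around the less dense interior. At 38 μm per pixel, a 3 mm crown is about 80 pixels across, which is ample for mapping sizeable gaps in that rim. Very thin enamel may blur into its surroundings, but the intact wall elsewhere on each tooth shows what your scan can detect. A gap that two observers find in all three planes is unlikely to be an effect of slice angle.

The main alternative to wear is damage after death, which deserves thought in a specimen flattened to 7 mm. Compaction, however, tends to crack crowns and displace pieces of wall, leaving angular edges and fragments in the adjacent rock. Its damage should follow the direction of loading and the contacts between bones as they lay buried. To mimic your result, it would have to remove patches from several teeth in both jaws at just the places that meet once the jaws are restored to life position. That is unlikely, provided you set the posture from the joints and bone contacts without using the patches as a guide. The same sections will show whether the edges are worn or snapped.

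I would therefore interpret the facing patches as wear surfaces. They would indicate that these upper and lower teeth worked against one another, directly or with food between them, often enough to wear through the outer wall. Together with the rounded crowns, that supports a crushing or grinding bite used on hard or abrasive food, plausibly small shelled invertebrates. The positions of the patches would identify the working parts of the tooth rows, although they would not give you bite force or a particular prey, and the exact angle of contact would remain approximate because the bones are flattened.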